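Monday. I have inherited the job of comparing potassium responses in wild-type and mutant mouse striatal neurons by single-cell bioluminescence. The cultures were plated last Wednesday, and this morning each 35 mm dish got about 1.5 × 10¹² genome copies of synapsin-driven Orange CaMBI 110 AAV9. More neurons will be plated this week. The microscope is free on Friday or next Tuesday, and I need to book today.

Tuesday appeals because I want every photon, but that is day 8. This sensor clumps when overexpressed, and cells with fluorescent clumps hardly luminesce and give no response. At our dose, much of the culture could be unusable by Saturday. I am booking Friday, day 4.

Keeping spare dishes until Tuesday would be no insurance, since they would clump too. My backup must be the next plating, with its own day 4.

The timing rests on little evidence, so from Thursday I will count punctate cells daily at high magnification. I will go ahead once fluorescence is diffuse and a sister dish in furimazine brightens with 30 mM potassium.

What if Friday is dim? I must look before deciding to wait. Faint, uniform cells can have another day, whereas dotted cells mean starting again with earlier imaging or less virus.

I will also discard dotted cells before opening any traces and report that fraction for each genotype. Otherwise, uneven clumping could look like a mutant phenotype.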